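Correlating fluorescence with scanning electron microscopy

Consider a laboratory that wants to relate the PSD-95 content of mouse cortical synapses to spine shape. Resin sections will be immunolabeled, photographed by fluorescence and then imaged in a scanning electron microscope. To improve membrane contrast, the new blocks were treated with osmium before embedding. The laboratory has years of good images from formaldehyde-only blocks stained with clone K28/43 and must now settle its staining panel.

A processing change calls for a fresh comparison of clones, because one antibody can fail outright while its siblings still work. After osmium, K28/43 produces dense nonspecific labeling. Titrate K28/38, K28/74, K28/86 and K28/91 on serial sections of the osmicated blocks themselves, alongside synapsin and an independent PSD-95 antibody. Look for puncta that continue through neighboring sections and face presynaptic terminals. Choose the clone that best combines many detected synapses per volume with a high fraction of puncta at synapses. Try this before weakening fixation, which can compromise other targets, or removing resin, which damages ultrastructure.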